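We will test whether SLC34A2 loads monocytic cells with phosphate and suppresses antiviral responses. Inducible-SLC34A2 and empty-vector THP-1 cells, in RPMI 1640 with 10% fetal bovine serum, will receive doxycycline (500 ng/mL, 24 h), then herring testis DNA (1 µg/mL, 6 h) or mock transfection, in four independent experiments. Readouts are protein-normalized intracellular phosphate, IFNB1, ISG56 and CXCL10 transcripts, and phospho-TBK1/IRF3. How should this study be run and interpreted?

RPMI contains roughly 5–6 mM phosphate, against about 1 mM in plasma, so could the medium manufacture an effect? That would require SLC34A2 to import much more at the higher concentration. Its half-saturating concentration is roughly 0.1 mM or less, so it runs near capacity at either level. Both lines also share the medium. The excess is therefore unlikely to create a difference between them, and standard RPMI is suitable.

Treat each experiment as one replicate, giving four paired comparisons. Confirm transporter induction, then compare phosphate per milligram of protein between the doxycycline-treated lines, washing the cells in cold phosphate-free buffer before lysis. Mock-transfected samples show whether loading precedes stimulation. Analyse transcripts on the ΔCt scale, asking whether the response to DNA differs between lines, and normalize phospho-TBK1 and phospho-IRF3 to their total proteins.

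Lower transcripts with weaker phosphorylation would place inhibition at or above TBK1, whereas lower transcripts with intact phosphorylation would point downstream. Raised phosphate with normal responses would mean loading without suppression. Suppression without raised phosphate would leave the link to loading unsupported.

If induced cells consistently contain more phosphate and show weaker IFNB1, ISG56, CXCL10 and phosphorylation responses than empty-vector cells, conclude that SLC34A2 expression loads THP-1 cells with phosphate and suppresses their antiviral response to cytosolic DNA.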